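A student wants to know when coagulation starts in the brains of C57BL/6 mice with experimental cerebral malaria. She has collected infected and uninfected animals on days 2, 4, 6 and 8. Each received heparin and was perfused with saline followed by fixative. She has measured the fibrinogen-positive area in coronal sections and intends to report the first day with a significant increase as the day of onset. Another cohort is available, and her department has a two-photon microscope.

**1. Can these sections supply the date she wants?**

No. They date the arrival of deposits that resist flushing. The first coagula move, adhere weakly and break up, so her preparation probably removes them, while heparin inhibits further clotting. Her estimate could be late by days. Treating controls identically does not help, because it cannot show what was lost from infected brains.

**2. What should she do with the next cohort?**

Above all, she should look before any perfusion, and give no heparin. At 48 and 24 hours before imaging, she injects 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously. She labels plasma with intraperitoneal 2% Evans blue at 4 mL/kg. Under anaesthesia she thins the skull, with pauses and irrigation to prevent heat injury. She then takes stacks at four to six sites and time series of 15–45 minutes, beginning on the earliest day and including uninfected mice.

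Aggregates look bright against dim flowing fibrinogen. She scores moving coagula and stationary occlusions separately, and notes dark segments without flow, which may hold unlabelled clots. Finally, she perfuses and stains the same brains.

**3. How should she check and report the outcome?**

She compares each preparation with its own controls, counting each mouse once. Coagula present in life but absent from sections show that histology misses that stage. She reports two dates, one for first detectable coagula and one for first perfusion-resistant deposits. If day 2 is positive, she samples earlier.

Washout is likely but unproven, and clot turnover or small groups could also produce a gap. Her imaging also covers only superficial cortex. For deeper tissue she can pilot unperfused brains, promptly halved and immersed in cold 4% paraformaldehyde for about 24 hours. There she counts discrete aggregates confirmed by fibrin-specific or platelet staining, against uninfected brains fixed the same way after the same delay.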